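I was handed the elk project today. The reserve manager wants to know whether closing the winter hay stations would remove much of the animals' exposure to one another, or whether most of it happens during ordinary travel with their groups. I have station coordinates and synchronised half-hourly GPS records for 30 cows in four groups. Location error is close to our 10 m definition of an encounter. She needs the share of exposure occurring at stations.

Most people would start by filling in the tracks and mapping the resulting contacts. I do need that for brief meetings between groups, but it could distort my denominator. Separately smoothed paths can pull travelling companions apart, and their lost contacts could outnumber all the new ones. The stations might then look more important than they are.

I will first fit a continuous-time model to each cow, predict on one shared minute grid, and compare displacements from the fixes with 10 m.

My weights will be w = f(distance) × g(lag), where f is one inside 10 m and otherwise zero. For direct encounters I keep only simultaneous positions. For exposure to droppings I use g = exp(−lag/T), taking T as the mean persistence of the relevant contamination and keeping each direction separate.

I then collapse to half-hours, since sixty steps an hour would swamp two. Any close minute makes a direct-contact window. That sounds safe, but successive predictions share much the same offset, so a whole window can still disappear.

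The deciding check is therefore raw against predicted daily rates for each pair. I will tabulate appearances, disappearances, increases and decreases within and between groups, then read off modelled separations wherever the fixes put cows together.

Predictions will supply the rare links and their locations. If companions lose contacts, the manager gets the station share calculated both ways. I could try a joint movement model, though I have no evidence that it solves this.

Last, I will vary the fits, repeat at 5 and 15 m, and thin simulated group tracks to count false and missed encounters. Half-hour gaps may already be long for elk, and I have no ground truth. If the advice changes between versions, I must tell her these data do not settle it.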